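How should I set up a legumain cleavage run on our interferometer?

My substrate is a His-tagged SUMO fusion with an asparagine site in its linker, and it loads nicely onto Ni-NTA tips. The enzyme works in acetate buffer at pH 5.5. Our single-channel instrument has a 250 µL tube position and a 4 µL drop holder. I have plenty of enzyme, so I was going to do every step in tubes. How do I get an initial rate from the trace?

Best answer: Do the last wash and the digestion in the drop holder. Acid weakens the tag's hold on nickel, so in a tube you can lose a few percent of your substrate per minute and mistake it for cleavage. In 4 µL, net loss essentially stops, probably because released protein rebinds. Cut fragments have no tag and still leave.

Use one buffer throughout and shake at 2200 rpm.

1. Take a 30-second baseline in a tube.
2. Saturate the tip in a drop, trying 14 µM substrate for 60 seconds.
3. Wash in a tube for 60 seconds, moving on even though the signal is falling.
4. Wash in a fresh drop for 30 seconds. The trace should level once the transfer shift settles.
5. Swap that drop for 4 µL of legumain.

Fit the linear stretch from about 2 to 10 seconds. Your rate in nm/s is −Δsignal/Δtime minus the drop blank. Never subtract tube drift. Drop stability has had little testing, so check that buffer alone and inactive enzyme stay flat.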